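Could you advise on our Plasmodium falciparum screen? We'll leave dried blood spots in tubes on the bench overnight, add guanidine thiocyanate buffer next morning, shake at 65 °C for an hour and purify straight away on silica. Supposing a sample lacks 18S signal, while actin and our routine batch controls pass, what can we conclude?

An overnight stage makes me ask whether a treatment is being overdone, since benefits can reverse past an optimum. DNA nanoparticles, for instance, are protected by modest sulfur modification but misfold with too much.

Overshooting requires prolonged or intense treatment, however. In this extraction, a night in hot guanidine can make scarce parasite DNA undetectable while actin improves, for unknown reasons, so lysis belongs within one to two hours.

Your spots spend the night dry, and their lysis lasts only an hour. Keep your schedule and read the result in the usual way. Report P. falciparum DNA as not detected, at your assay's detection limit.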